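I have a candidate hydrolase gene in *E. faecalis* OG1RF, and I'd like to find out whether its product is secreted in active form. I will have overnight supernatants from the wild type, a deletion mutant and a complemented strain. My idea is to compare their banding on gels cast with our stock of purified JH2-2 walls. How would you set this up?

Broaden the substrates first, or all three strains could look alike even if your enzyme is active. Parental walls miss AtlE from JH2-2, whereas autoclaved JH2-2 Δ*ponA* Δ*pbpF* Δ*pbpZ* cells reveal AtlE from both strains. The miss is established only for JH2-2, so treat it as a risk in OG1RF.

Collect parental and poorly cross-linked cells at an OD600 of roughly 0.3, and autoclave them. Include both, as weakened cells have not been shown to beat parental cells handled identically. Prefer the OG1RF background, whose AtlE hardly digests JH2-2 walls in suspension. The JH2-2 mutant and its parent are a reasonable fallback.

Strip half of each preparation with trichloroacetic acid and wash it. Never discard the untreated half, because in suspension stripping improves some activities while ending digestion by AtlE.

Embed equal amounts in separate gels, and run 20 µL of each supernatant with positive and negative controls. Allow 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton.

Assign a band to your gene if deletion removes it and complementation restores it. If none behaves that way, move to a suspension assay on unstripped OG1RF walls.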